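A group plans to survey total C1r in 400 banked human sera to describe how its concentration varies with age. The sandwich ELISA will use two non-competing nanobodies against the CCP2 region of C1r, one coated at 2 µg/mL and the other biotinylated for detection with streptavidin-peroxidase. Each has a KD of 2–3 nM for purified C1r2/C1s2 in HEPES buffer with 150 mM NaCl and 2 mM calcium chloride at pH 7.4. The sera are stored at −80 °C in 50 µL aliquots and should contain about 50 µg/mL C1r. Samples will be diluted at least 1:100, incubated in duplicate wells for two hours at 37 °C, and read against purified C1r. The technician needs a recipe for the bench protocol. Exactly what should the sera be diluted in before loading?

The tempting choice is the calcium buffer used for the affinity measurements, but we need to consider what C1r is attached to in serum. Most sits in calcium-dependent C1, with C1s and C1q. Our nanobodies were characterised without C1q, and our standard is C1r alone. If C1q obstructs either epitope, we risk under-reading the sera by an amount that could itself vary with age.

Would dilution solve that? At 1:100 we have 50 ÷ 100 = 0.5 µg/mL C1r, where C1 may be only partly dissociated, so recovery could depend on dilution. High salt would loosen C1q but might weaken nanobody binding. EDTA takes C1 apart directly, releasing C1r dimers resembling our standard.

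Would removing calcium damage the epitopes? C1r's calcium sites lie in its CUB and EGF domains, so CCP2 should stay folded. Serum calcium will be far too dilute to exhaust 10 mM EDTA, and we wash the chelator away before adding peroxidase.

C1r could also activate at 37 °C and pick up C1 inhibitor. However, cleavage leaves CCP2 intact, and the inhibitor attaches to the neighbouring protease domain, so obstruction is a smaller, though remaining, risk.

We should therefore dilute the sera in 20 mM HEPES, 150 mM NaCl, 10 mM EDTA, 1% w/v BSA and 0.05% v/v Tween-20, adjusted to pH 7.4, with no added calcium. We make the initial 1:100 dilution with 5 µL serum plus 495 µL buffer, leave it for 30 minutes at room temperature, then dilute further in the same buffer to reach the standard curve's range. The standards get the same buffer and incubation.

We can be fairly confident this will report total C1r, although masking by C1q is inferred. Before thawing all 400, we should confirm that a few sera dilute in parallel with the standard and recover added C1r.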